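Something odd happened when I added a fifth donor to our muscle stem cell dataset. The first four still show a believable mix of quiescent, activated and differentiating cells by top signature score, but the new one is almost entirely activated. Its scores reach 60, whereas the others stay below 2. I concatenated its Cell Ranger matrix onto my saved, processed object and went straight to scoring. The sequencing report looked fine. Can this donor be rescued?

Yes, very likely. You appear to have joined raw counts onto log-normalized data, which would explain scores of 60 against 2. The signature with the most abundant genes then wins almost every time.

To confirm, inspect the matrix you scored by donor. Donor five should show integers reaching hundreds or more, and the others decimals below about 10. Then rebuild:

- Start from raw counts for all five, since your saved object may be scaled or restricted to variable genes. Don't normalize the current merged object, as that would process the first four twice.
- Give the new donor the same quality filtering, doublet removal and muscle stem cell selection, since its matrix skipped those too. Check that the genome reference matches.
- Merge, save the counts in their own layer, normalize to 10,000 per cell and log-transform.
- Rescore everyone together on values without batch correction. In Scanpy, refresh .raw or set use_raw=False so scoring doesn't read stale data.

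The score ranges should now be comparable. If donor five still looks activated, compare FOS, JUN and HSPA1A with MYOD1 and MKI67, and with the quiescence markers SPRY1 and CALCR. A rise mainly in the first group suggests handling stress, so check processing times and remove those stress genes from the activation signature for all donors.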